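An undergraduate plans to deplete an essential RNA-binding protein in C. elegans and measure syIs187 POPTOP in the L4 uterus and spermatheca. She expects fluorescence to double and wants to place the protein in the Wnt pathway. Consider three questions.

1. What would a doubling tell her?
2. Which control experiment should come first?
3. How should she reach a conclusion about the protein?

1. Multicopy POPTOP in the L4 somatic gonad can get brighter under conditions expected to repress it. Warmed temperature-sensitive mutants of the activator LIT-1, for example, can reach two to three times the wild-type level. A doubling would therefore show that depletion raises the reporter, while leaving the protein's role open.

2. She should establish how her reporter responds to an impaired activator, since laboratories report differing results. She grows lit-1(or131) and wild-type animals side by side for 48 hours at 15°C and another 24 at 23°C, then images stage-matched worms along with unshifted sets. Brightening only in mutants means intensity cannot classify her gene, whereas dimming makes the ordinary interpretation plausible. An unchanged signal requires confirming inactivation and turning to another readout.

3. She first subtracts background and divides by the matched control value. She then repeats the knockdown with pop-1 or sys-1 targeted from the same vector, remembering that SYS-1 depletion itself cuts the signal about tenfold. An increase that disappears depends on that protein, though endogenous targets may behave differently.

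The most important evidence comes from localization and fate. She images GFP::POP-1 and LIT-1::GFP within the gonad, because a whole-animal Western blot could hide a local change. Extra nuclear GFP::POP-1 might reflect either weaker export or higher expression.

For indirect evidence from another tissue, she counts seam cells against the normal 16 per side. She treats mothers, which can expose losses missed by feeding from hatching, and uses weaker RNAi because the gene is essential. Since LIT-1 depletion and overexpression both reduce counts, she also measures the posterior/anterior nuclear GFP::POP-1 ratio in seam sisters. It is normally around 0.75 and approaches 1 when asymmetry is lost.

She should name the protein a candidate activator or inhibitor only once localization and fate support the same role.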